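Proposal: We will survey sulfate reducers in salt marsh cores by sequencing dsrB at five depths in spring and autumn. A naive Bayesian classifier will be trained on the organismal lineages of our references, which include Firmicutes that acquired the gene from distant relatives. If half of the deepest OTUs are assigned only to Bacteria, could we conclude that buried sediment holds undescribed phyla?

Review: The reference set contains genes that have moved between lineages, so resemblance in sequence need not mean resemblance in name. Where that is so, a classifier may find excellent matches and yet withhold an assignment, probably because its votes are shared among conflicting labels.

Transferred dsrB copies and their donors' relatives could compete in just this way. Novelty would be overestimated, and well-known genes presented as evidence of new phyla. How much this affects your references needs testing.

For nrfA, whose tree also conflicts with taxonomy, plain lineages can strand many OTUs at Bacteria, and the recommended fix is a gene clade prefix on every rank. Please try it here. Place each reference copy on a protein tree, and label it from `CladeX_Bacteria` through `CladeX_Genus`. Classify the same OTUs against both versions of the references, starting at a cutoff of 50, and check errors with held-out sequences. OTUs that gain a supported clade should be reported under it. Place the remainder on the tree before calling even their genes novel.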